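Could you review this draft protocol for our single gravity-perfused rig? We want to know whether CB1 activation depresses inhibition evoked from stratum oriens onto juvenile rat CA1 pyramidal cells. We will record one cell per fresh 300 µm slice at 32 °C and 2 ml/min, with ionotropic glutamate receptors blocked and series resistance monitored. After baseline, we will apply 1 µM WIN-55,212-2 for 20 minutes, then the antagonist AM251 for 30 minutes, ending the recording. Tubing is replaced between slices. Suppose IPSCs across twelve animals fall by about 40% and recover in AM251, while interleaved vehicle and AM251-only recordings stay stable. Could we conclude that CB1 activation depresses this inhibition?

Your main interpretive problem is that a slow fall in IPSCs could be rundown, particularly as WIN is too lipophilic to wash out readily. Your design handles this by reversing the effect with an antagonist. Rundown would not recover on cue, the vehicle recordings stay stable, and monitoring series resistance lets you exclude changes in access.

Recovery could also mislead if AM251 increased IPSCs independently, by relieving endocannabinoid tone or acting as an inverse agonist. Your stable AM251-only recordings dispose of that. WIN can affect calcium channels directly at micromolar concentrations, but such an action should not be reversed by AM251. Neither drug is perfectly selective, yet the two are chemically unrelated, and CB1 is by far their most plausible shared target at these synapses.

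Both compounds stick to plastic and penetrate tissue slowly, which matters on a single rig. However, you use a fresh slice for each cell and replace the tubing, and 20 and 30 minutes are reasonable exposures at this thickness, temperature and flow. Substantial AM251 carryover in the chamber would blunt the WIN response, so it could not explain the depression and recovery you describe.

The pathway also fits. Stimulating stratum oriens recruits CB1-bearing CCK axons alongside largely insensitive ones, including those of parvalbumin cells, so partial depression is what you would expect. With ionotropic glutamate receptors blocked, reduced excitatory drive to interneurons cannot account for it. The experiment does not identify the affected interneurons or establish a presynaptic site, but your claim requires neither, and twelve animals provide reasonable biological replication.

Yes, with those results you could conclude that CB1 activation depresses this evoked inhibition. The risk of another explanation is small, and I would run the protocol as written.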